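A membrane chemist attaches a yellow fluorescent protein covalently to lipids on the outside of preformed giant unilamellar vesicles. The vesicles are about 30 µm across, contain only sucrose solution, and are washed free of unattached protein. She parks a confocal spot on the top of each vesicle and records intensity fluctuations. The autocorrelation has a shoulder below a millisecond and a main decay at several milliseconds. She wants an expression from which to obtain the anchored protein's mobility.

Fluctuations arise when emitters move or switch off. In cells, tagged protein on internal membranes adds 3D diffusion that resembles blinking. These vesicles enclose only sucrose solution, so the usual derivation holds.

Planar diffusion through a Gaussian spot of radius w₀ gives 1/(1 + τ/τD). Blinking, with dark fraction T and relaxation time τT, gives 1 − T + T·exp(−τ/τT). These independent processes multiply, so for apparent particle number N and offset G∞,

G(τ) = [1 − T + T·exp(−τ/τT)]/[N·(1 + τ/τD)] + G∞.

Fit this expression and calculate D = w₀²/(4τD).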